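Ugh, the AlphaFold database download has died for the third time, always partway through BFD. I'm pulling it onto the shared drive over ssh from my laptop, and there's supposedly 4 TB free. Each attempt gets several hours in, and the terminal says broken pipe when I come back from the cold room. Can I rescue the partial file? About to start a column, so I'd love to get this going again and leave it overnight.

Yes, it should resume. The dropped ssh session is probably killing the download, perhaps when your laptop sleeps.

1. Log in, check with `pgrep -a aria2c` that no download is still running, and start `tmux new -s bfd`.

2. Keep the partial archive and its .aria2 file, which allows resuming.

3. From the AlphaFold folder, run `bash scripts/download_bfd.sh /your/download/dir` with the same destination as before. Avoid download_all_data.sh, which can repeat finished downloads.

4. Once it is progressing, press Ctrl+B, then D, and close the laptop. Reconnect to the same machine tomorrow with `tmux attach -t bfd`, then run the remaining database scripts.

Before leaving, check `df -h` on the destination and your quota. BFD needs about 2.1 TB while unpacking, and the full set about 2.6 TB.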